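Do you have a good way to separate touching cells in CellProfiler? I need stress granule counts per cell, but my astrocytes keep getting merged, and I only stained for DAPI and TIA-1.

Yes, use the nuclei as seeds and grow each cell outwards through the diffuse TIA-1 signal with the Propagation method. This gives exactly one cell per nucleus, even where astrocytes touch.

Start with IdentifyPrimaryObjects on DAPI. Measure a few nuclei to set the diameter range in pixels, use Otsu thresholding, and declump by Shape. Check this step carefully, because merged or missed nuclei produce merged cells.

Next, apply a median filter to TIA-1, with a window two to three times the granule diameter, so that bright puncta don't distort the boundaries. Run IdentifySecondaryObjects on that image with Propagation, Minimum Cross-Entropy thresholding and a regularization factor of 0.05. If dim processes are lost, lower the threshold correction factor to about 0.8. If boundaries wander into neighbours, raise regularization towards 0.5 so that distance counts for more. Discard cells touching the image edge, then use IdentifyTertiaryObjects to define the cytoplasm, since nuclear TIA-1 would give false granules.

For counting, return to the unsmoothed image and run EnhanceOrSuppressFeatures with Speckles, setting the feature size near your largest granules. Mask to the cytoplasm and identify objects of roughly 0.5 to 3 µm, converted to pixels. Choose a lower threshold bound that leaves unstressed cells nearly empty. RelateObjects, with cells as parents and granules as children, then gives your counts. Check outlines on about ten fields across conditions before fixing the settings, because cytoplasmic TIA-1 changes with stress and can shift the apparent cell area.

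If the cytoplasm is too faint, use Distance-N to expand each nucleus by 10 to 15 µm and report perinuclear counts. For very irregular cells, try Cellpose with both channels. Where you cannot see boundaries even by eye, total granules divided by nuclei per field is more defensible. Next time, plate more sparsely and add phalloidin or a whole-cell CellMask stain.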